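A yeast geneticist would expect continual chromosome cutting to be lethal, and would read healthy growth as a feeble nuclease. Yet fission yeast cut near a nonessential chromosome end can discard it, build a replacement and thrive. Judging an activity by an outcome that it need not cause makes effective tools look useless.

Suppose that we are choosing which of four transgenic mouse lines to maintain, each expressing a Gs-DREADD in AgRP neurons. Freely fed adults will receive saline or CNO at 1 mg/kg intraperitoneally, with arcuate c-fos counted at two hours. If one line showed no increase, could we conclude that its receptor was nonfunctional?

This screen, too, rejects candidates for lacking a single downstream outcome. Receptor signalling corresponds to the cut, and c-fos to the expected death. A line could achieve the first without the second, and be culled despite working.

We could not draw that conclusion. Gs activation in AgRP neurons can phosphorylate CREB and stimulate feeding for days without detectable c-fos, although Gq activation induces c-fos with no detectable CREB phosphorylation above baseline. Why they differ is unknown. Since expression will vary among lines, pilot both stains, but make phosphorylated CREB in receptor-positive cells the deciding measure. Test fed mice early in the light phase, set numbers from that marker's variability, and drop no line for lacking c-fos.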